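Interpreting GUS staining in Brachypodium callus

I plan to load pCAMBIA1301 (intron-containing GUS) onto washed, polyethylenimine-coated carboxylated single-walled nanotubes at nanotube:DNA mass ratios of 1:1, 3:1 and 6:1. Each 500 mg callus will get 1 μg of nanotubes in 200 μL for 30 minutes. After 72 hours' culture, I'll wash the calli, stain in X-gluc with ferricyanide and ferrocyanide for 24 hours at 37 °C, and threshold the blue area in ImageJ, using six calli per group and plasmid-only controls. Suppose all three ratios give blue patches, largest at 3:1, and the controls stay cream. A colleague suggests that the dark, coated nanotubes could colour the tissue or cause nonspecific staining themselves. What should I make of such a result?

Let's take the colleague's idea in two parts, since the plasmid-only controls contain no nanotubes. Could we be seeing the tubes themselves? We have 1 μg on 500 mg of tissue, followed by washing. Aggregates might leave grey or black specks, but they won't make indigo patches, so thresholding on hue should separate them. Every ratio also gets the same nanotube mass.

Could the tubes trigger staining? X-gluc needs its glucuronide bond cleaved before it can form blue dye, and neither carbon nor polyethylenimine does that appreciably. Stress would have to induce substantial endogenous activity, which is unlikely at this dose in the usual neutral staining buffer. Cream controls argue against background from the tissue or contaminants, and the intron prevents bacteria from making GUS from our plasmid. A coated-nanotube-only group would be a cheap confirmation.

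We should read the blue patches as nanotube-assisted delivery and transient GUS expression in the callus, with 3:1 the best of the formulations tested. Because the DNA doses are 1, 0.33 and 0.17 μg, that optimum reflects ratio and dose together. Blue area gives us a semiquantitative ranking and does not establish stable integration.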